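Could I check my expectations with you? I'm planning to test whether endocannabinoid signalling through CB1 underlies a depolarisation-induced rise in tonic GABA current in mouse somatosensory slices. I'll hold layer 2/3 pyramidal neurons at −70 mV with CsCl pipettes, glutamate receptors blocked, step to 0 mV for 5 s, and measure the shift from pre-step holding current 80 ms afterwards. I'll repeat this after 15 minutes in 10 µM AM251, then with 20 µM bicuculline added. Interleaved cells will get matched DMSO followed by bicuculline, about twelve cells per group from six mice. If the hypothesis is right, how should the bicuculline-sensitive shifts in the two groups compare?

The bicuculline-sensitive shift should be much smaller, or absent, in AM251, while the DMSO cells should keep a shift close to their initial one. With CsCl inside, chloride reverses near 0 mV, so extra tonic GABA-A conductance will appear as extra inward current at −70 mV. If CB1 drives that rise, AM251 should remove it and leave bicuculline little more to take away.

I do wonder about reading at 80 ms, since five seconds at 0 mV loads the cell with calcium and could leave a calcium-activated chloride tail. But that tail should persist in bicuculline, so it drops out when you subtract each cell's shift in bicuculline from its shift just before. Caesium already suppresses the potassium currents that bicuculline salts might affect, and your interleaved vehicle cells share any rundown over the 15 minutes.

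So I'd compare those subtracted shifts between groups, accounting for cells from the same mouse. A clear inward component in DMSO and a markedly reduced one in AM251 would support your hypothesis.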